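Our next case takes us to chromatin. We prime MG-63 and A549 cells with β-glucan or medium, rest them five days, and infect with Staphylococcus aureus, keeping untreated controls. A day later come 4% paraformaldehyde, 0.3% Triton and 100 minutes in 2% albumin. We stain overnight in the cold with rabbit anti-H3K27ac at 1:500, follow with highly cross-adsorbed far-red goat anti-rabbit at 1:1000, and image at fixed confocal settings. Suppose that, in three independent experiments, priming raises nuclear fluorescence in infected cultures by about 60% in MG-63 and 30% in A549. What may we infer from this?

My first question is whether this fluorescence really represents H3K27ac. Either antibody could stick to fixed human cells, but the albumin block, these dilutions and a highly cross-adsorbed secondary should leave little background beside such an abundant nuclear mark. Primed and unprimed cells also receive identical staining, and a shared background would shrink a percentage difference. If background were roughly a tenth of the signal, priming would have to raise it about fourfold in A549 and sevenfold in MG-63 to produce these results. I see no reason for β-glucan given days earlier to do that.

The bacteria deserve a closer look, because S. aureus protein A binds rabbit IgG through its Fc region, and albumin won't prevent this. I would expect some brightly stained cocci. However, they would be micron-sized dots in the cytoplasm or on the cell surface, which confocal sections can largely separate from nucleoplasm. To explain the increase, they would have to enter the nuclear masks substantially more often in primed cultures. I'd exclude those dots and avoid projections that superimpose them on nuclei, but they cannot account for diffuse brightening across a nucleus.

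Then I consider what the timing allows me to say. Both groups were infected, so infection alone doesn't explain their difference. Still, a measurement made a day after infection cannot tell me whether acetylation stayed high throughout the rest or rose more strongly on challenge. That would take primed cells fixed before infection.

I would infer that β-glucan priming leads to higher overall nuclear H3K27ac after subsequent infection in both lines, with staining up about 60% in MG-63 and 30% in A549. That is a lasting effect of priming on chromatin, consistent with trained immunity, although it doesn't identify the genes involved or show that acetylation causes a functional change.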